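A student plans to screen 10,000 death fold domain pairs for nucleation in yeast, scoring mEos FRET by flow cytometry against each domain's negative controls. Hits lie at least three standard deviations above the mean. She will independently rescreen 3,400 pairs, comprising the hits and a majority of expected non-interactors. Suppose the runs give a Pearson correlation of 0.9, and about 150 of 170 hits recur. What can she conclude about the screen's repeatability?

The main thing to consider is whether the choice of pairs flatters the result. Hits make up 5% of the rescreen, against 1.7% of the full screen, and a cluster of strong positives far from the negatives can raise a Pearson correlation even when the ordering within each group is noisy. The value for all 10,000 pairs might therefore be somewhat lower. However, 95% of the rescreened pairs are still non-hits, and she also has the recurrence of individual hits, which does not depend on the correlation.

A second concern is that a three standard deviation cutoff will admit some pairs by chance. With roughly normal noise, about 13 or 14 of 10,000 would pass, and somewhat more if the tails are heavy. Those would rarely pass again in an independent run, so they could account for much of the 20 that dropped out, along with real interactions near the cutoff. They cannot account for 150 recurring. Even if 5% of all pairs passed at random in the second run, only eight or nine of the original hits would return.

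She can conclude that the screen is highly repeatable under these conditions. Scores correlate at 0.9 across the 3,400 retested pairs, and about 88% of hits recur, with a rough 95% interval of 82–92%. She should state how the subset was chosen and report how many of the roughly 3,230 original non-hits became hits, which completes the picture for negative calls. The 88% is a confirmation rate for this yeast assay, and whether the pairs nucleate one another in their native cells is a separate question.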